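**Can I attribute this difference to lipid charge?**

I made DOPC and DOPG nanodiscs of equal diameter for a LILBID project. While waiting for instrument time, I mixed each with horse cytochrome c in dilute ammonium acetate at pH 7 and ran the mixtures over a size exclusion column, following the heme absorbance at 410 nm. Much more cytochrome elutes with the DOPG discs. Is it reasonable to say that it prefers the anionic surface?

**Best answer:** Yes, that is the natural reading. Cytochrome c is strongly positive at neutral pH and is well known to bind anionic membranes.

Arguments from headgroup charge become misleading when you count the lipids left on a scaffold protein after LILBID has disrupted the discs. Those counts are about equal for dioleoyl PC, PG and PS. They drop for smaller scaffolds and for dimyristoyl PG, while PC changes little with its chains.

Your observation comes from a column, where a soluble protein meets the exposed headgroups of whole discs in water. No laser has touched the sample, and you are not counting scaffold adducts, so that caution does not apply.

Go ahead and integrate the 410 nm trace. Divide the area eluting with the discs by the total cytochrome area, and compare that fraction at matched protein and disc concentrations. Run cytochrome alone to locate the free peak. You can confirm the electrostatic contribution by adding salt, which should weaken binding. Describe the result as relative binding, since some complex may dissociate during the run.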